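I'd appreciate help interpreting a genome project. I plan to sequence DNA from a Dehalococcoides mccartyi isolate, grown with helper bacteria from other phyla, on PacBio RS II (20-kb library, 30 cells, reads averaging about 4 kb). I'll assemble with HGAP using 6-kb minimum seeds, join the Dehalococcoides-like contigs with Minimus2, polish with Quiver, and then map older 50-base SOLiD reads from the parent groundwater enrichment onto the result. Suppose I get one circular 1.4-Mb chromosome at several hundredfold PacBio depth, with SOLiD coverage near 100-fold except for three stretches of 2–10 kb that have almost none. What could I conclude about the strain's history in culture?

You could conclude that your isolate carries three segments that were absent or rare in the enrichment when it was sampled, so the dominant genotype has changed since then. You could not say that it acquired them in culture. Purification may simply have picked out a minority lineage that already had them.

With a mixed culture, it is natural to wonder whether the assembler has spliced in helper DNA, but that is very unlikely here. Bacteria from other phyla share little sequence similar enough to support false overlaps between seeds of 6 kb or more. At several hundredfold depth, each boundary should be crossed by many independent reads, and the shorter segments will be spanned completely. An occasional chimeric molecule cannot supply that support, and a false join would show up as a pile of clipped alignments when the reads are mapped back for polishing.

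The SOLiD gaps are also far too long to be chance at 100-fold coverage. Provided you retain reads that map to several places, so that repeats do not look empty, they indicate missing or substantially different sequence in the dominant parental population.

However, a lineage making up 1% of the enrichment's Dehalococcoides would contribute only about onefold coverage, which fits "almost none". Junction-specific qPCR on archived enrichment DNA and intermediate transfers could show whether that lineage was already present and when it took over.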